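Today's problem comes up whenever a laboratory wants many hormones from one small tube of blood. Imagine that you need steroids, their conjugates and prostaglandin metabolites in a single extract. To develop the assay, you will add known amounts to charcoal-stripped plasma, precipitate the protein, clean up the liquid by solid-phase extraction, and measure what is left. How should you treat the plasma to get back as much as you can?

Digest it briefly with proteinase K before you precipitate, and leave out phosphoric acid. Many of you would reach for that acid to release bound hormones, but in spiked, stripped plasma prepared this way it lowers recovery. Digestion raises recovery above what direct precipitation gives. One possible reason is that it frees molecules that would otherwise go down with the pellet.

Here are workable settings. To 250 µL of EDTA plasma, already mixed with internal standards, add 5 µL each of 20 mg/mL proteinase K and 0.25 M calcium chloride. Shake for fifteen minutes at 37 °C. Only then add 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol, shake, and centrifuge cold.

Your supernatant is now rich in methanol, which weakens the sorbent's hold on polar compounds. So take 375 µL and add 225 µL of water, bringing it to about 25% methanol. Load that onto conditioned HLB, wash with water and then 5% acetonitrile, and elute your panel with acetonitrile.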